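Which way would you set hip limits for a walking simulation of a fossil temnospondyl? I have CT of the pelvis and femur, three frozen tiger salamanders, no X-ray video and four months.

I'd set the outer limits from the fossil bones, then use the salamanders to judge how much soft tissue might narrow them. Treat the limits as one coupled envelope, because separate stops on each axis admit impossible combinations.

- In month one, CT the salamanders, remove muscle while keeping the capsule and ligaments moist, and film each hip through combined rotations using marker clusters and two or more calibrated cameras. Scan with the markers attached to link them to the bones.
- In month two, run the same virtual collision test on both species, sampling at about 5 degrees and allowing some translation. Missing cartilage is the big unknown, so try thin, medium and thick spacing, guided by contrast staining a salamander hip after testing.
- In month three, build a generous bony envelope and a tighter one informed by the salamanders, and run the simulation with soft stops in each.
- Keep month four for sensitivity tests, reporting the conclusions that survive every version.

First compare published salamander walking angles, converted to your axes, with your cadaver envelope. Pay particular attention to long-axis rotation, which matters greatly in sprawling gaits. Living hips can exceed the range of three gently handled cadavers, so widen the tighter envelope to include those walking poses, and don't reject a gait for an excess comparable to the spread among your specimens.

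If the femoral head is too poorly ossified to constrain anything, run the salamander envelope both as measured and widened by 10 to 20 degrees as a stated assumption (more if your specimens differ by more), and test the stride against temnospondyl trackways.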